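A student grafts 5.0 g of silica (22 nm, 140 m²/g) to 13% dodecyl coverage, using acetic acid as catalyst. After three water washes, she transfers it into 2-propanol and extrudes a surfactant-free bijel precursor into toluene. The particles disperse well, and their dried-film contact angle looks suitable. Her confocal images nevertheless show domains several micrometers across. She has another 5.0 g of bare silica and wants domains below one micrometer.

**Question 1. What most likely made the domains coarse, and why did her checks miss it?**

Her particles left the water at about pH 3, because three washes do not remove all the acid. The final aqueous pH influences their charge even in 2-propanol. Raising it to 7–8 ionizes more silanols and can shrink domains roughly tenfold. Contact angles move by only around ten degrees, so they give little warning. Reasoning that low charge speeds adsorption and jamming would also mislead her, since it favors the acidic particles.

**Question 2. How should she prepare the next batch?**

Moles of silane equal target fraction × mass × specific area × silanol density / Avogadro's number. With 4 silanols/nm², she needs 0.60 mmol for 13% coverage. She should graft at 70 °C in ethanol, water and acetic acid, then wash three times in water.

Next comes the decisive addition of 0.1 M NaOH, until the aqueous dispersion measures pH 8. She should add it dropwise, since silica dissolves above pH 10. Two rounds of centrifugation and redispersion in 2-propanol follow, ending at 30–40 wt% solids.

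Her precursor should hold 16 wt% particles in a near-critical mixture, about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. She then extrudes it into toluene.

**Question 3. How can she tell whether she has good conditions?**

In 2-propanol, the particles should remain near their primary size and show a modestly more negative mobility than her first batch. She should measure pores from fiber axis to surface, looking for a coarse core or water cavities. If exchange into hexane breaks the fibers, she can use hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide, for imaging only.

Because pH and coverage interact, she should also cast a small grid that includes 17% at pH 7. The mechanism remains unproven, so she cannot assume that more charge always helps or that other liquids will behave alike.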